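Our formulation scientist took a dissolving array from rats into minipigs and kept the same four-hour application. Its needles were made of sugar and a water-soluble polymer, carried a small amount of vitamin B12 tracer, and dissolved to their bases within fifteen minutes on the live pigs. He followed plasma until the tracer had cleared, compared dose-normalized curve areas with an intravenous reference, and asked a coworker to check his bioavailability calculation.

The reviewer considered whether the borrowed schedule had cut delivery short. That happens when tips packed with poorly soluble drug stay attached for days in living minipig skin and come away with the patch. These needles dissolved within minutes on the pigs themselves, well before removal, so there was no reason to add groups with longer wear.

She checked that he had divided patch curve area per unit loaded dose by intravenous curve area per unit injected dose, with matching units, and approved the analysis as written.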